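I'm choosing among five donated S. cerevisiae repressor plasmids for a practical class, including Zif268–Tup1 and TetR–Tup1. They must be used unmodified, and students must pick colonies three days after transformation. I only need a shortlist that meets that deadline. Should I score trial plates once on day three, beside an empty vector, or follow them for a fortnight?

One candidate couples a silencing domain to a binder whose short site turns up all over the genome. Such proteins may switch off genes that the cell needs. That is probably why Zif268–Tup1 can leave nothing to pick for over a week, while TetR–Tup1 allows normal growth.

This misleads people who blame an empty plate on their target gene, or who count on having cells to measure. You, however, are asking only whether each plasmid, as it stands, gives colonies in three days. If the fusion stalls growth, its failure is the correct answer, and colonies on day twelve couldn't change it.

Score once. Use the class's strain, medium and temperature, check that the empty vector has grown, and shortlist whichever plasmids give pickable colonies on day three.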